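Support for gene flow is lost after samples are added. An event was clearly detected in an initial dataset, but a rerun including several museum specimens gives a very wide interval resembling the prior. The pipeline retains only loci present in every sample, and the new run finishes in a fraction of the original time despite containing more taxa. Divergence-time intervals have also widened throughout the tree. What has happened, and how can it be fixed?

The complete-occupancy filter has almost certainly discarded most of your loci. Museum specimens tend to have patchy recovery, and each missing locus is then removed for everyone. That explains the shorter run, the wider divergence times and an introgression posterior that resembles the prior. The rerun has lost information, so it isn't evidence against the event.

To confirm this, compare the numbers of loci, alignment lengths and informative sites in the two input files. Then tabulate recovery per sample, as one or two specimens often cause most of the loss.

1. Restore the original loci and add museum sequences wherever they exist. Coalescent programs such as bpp allow different samples at different loci, so omit an absent sequence rather than the locus. If you need a threshold, 50 to 75% occupancy is a reasonable start, but representation of the donor, recipient and a close relative matters more.
2. Check for the same problem at the site level. Removing every column with a gap or ambiguity can gut alignments containing fragmentary sequences. In bpp, use cleandata = 0.
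3. Clean the museum data before adding them back. Inspect damage with mapDamage, trim or rescale affected read ends, screen for contamination, and mask calls below roughly 8 to 10x. Make sure uncovered sites become N rather than the reference base.
4. Drop specimens that still contribute very little, unless they are the only representatives of an important lineage.

Rerun with the original priors and two independent chains. You should see the runtime rise and the intervals narrow again. If the locus and site counts never fell, check the log for a limit on loci read, a shortened chain or a prior-only setting (usedata = 0 in bpp).

A useful control is to analyse the original samples on just the reduced locus set. If support vanishes there too, locus loss is sufficient to explain it. Should the museum data prove unusable, keep the original analysis as your main result and place those specimens separately.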